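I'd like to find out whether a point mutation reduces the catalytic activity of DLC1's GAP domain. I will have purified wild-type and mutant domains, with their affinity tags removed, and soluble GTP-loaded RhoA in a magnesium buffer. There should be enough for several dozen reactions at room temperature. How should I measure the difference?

People often worry about tags obstructing a GAP, but yours will be gone.

The broader issue is whether one reading can represent a whole sample. It can't when a regulator acts on one pool and other pools mask the change. In primary endothelial cells, for example, DLC1 can stop thrombin from activating Rho at the basal membrane without lowering total RhoA-GTP, so that membrane has to be imaged directly.

For this to happen, there must be separate pools. Your proteins will share one mixed solution, with no membranes or adhesions, and every RhoA molecule will be equally accessible. The total is exactly what you need.

Use an ordinary bulk phosphate-release assay in phosphate-free buffer. Keep RhoA-GTP constant, try several matched concentrations of each GAP domain, and include RhoA alone. Subtract its intrinsic hydrolysis, and compare initial rates per unit of GAP.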